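A microbiologist would naturally assume that chelating calcium makes the cleanest control for calcium signalling in spores. Germination then stops, and the signal looks essential. Yet trace calcium probably also serves as a cofactor, and the chelator removes that too. Whenever one resource supports two jobs, withdrawing it can inflate the importance of either.

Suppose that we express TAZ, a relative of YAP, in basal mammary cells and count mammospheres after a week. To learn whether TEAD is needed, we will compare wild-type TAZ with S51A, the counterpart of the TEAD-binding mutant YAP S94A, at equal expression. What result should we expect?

Here the shared resource would be a binding surface, and spoiling it could disconnect several partners at once. Expect fewer spheres with S51A, but that could happen even if TEAD is dispensable. Calcium's roles may be separable by dose, whereas partners must be removed individually.

YAP S94A weakens association with serum response factor as well as TEAD, and abolishes sphere and IL6 responses that TEAD depletion increases. For TAZ this is only a suspicion, so base the conclusion on depletion.

1. Identify the expressed TEAD paralogs and knock them down together.
2. Compare vector and wild-type TAZ under both control and TEAD shRNA.
3. Confirm that the TEAD targets CYR61 and ANKRD1 fall.
4. Divide the sphere gain over vector under knockdown by that under control shRNA. Near zero in healthy cells supports a TEAD requirement, while one or more argues against it.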